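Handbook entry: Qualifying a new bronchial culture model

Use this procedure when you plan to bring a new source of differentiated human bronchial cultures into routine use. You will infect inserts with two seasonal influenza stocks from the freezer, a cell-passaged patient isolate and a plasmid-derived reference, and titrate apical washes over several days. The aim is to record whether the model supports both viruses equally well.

1. Infect three inserts per virus at each of 0.001, 0.01 and 0.1 TCID50 per cell. In nasal cultures at 37 °C, a passaged isolate can trail a rescued virus at the upper two doses yet equal it at the lowest. Bronchial cultures may do likewise, and checking is cheap.

2. Multiply each dose by the counted cells per insert to get the inoculum. Counting keeps the doses comparable between batches.

3. Base the comparison on 0.001, and overlay each virus's own curves. Flattening at higher doses warns that a single dose would mislead you.

4. If a gap appears only higher up, run the isolate beside an independently prepared, sequence-matched stock at 0.001 and the affected dose, with three inserts each. The series alone cannot identify a cause. Something in the stock is the leading explanation, though seeing both preparations flatten alike would make us take a strain difference more seriously.

5. Keep your stock until that check is finished. If it trails its match only at the higher dose, qualify the model at 0.001 or change stocks.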